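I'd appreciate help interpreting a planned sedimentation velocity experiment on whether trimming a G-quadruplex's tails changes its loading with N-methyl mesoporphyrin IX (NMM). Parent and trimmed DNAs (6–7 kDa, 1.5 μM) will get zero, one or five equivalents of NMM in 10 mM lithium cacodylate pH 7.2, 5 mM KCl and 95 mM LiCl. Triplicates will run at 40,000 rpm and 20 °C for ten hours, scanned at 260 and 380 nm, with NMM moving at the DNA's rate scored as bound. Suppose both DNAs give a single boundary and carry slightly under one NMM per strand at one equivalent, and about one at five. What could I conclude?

The 260 nm scans follow mainly the DNA, while 380 nm follows NMM. Free NMM is only about 0.6 kDa and barely sediments under these conditions, so dye travelling with the DNA is a sound measure of binding. I take your ratios to include the usual corrections for NMM's absorbance at 260 nm and its spectral shift on binding.

The two doses tell you different things. At one equivalent, nearly all the dye is bound, so most strands can bind it and the dissociation constant is well below 1.5 μM. At five equivalents, there is ample spare dye, yet loading stays at about one. That indicates saturation, with no appreciable second site filling at these concentrations.

Could NMM come off during a ten-hour run and hide extra loading? At five equivalents, the complexes sediment through roughly 6 μM free dye, so sites can refill as they empty. Dissociation should therefore not materially lower the plateau. The single boundaries also give no sign of a separate aggregate population carrying the dye.

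Because binding is nearly complete for both DNAs, their affinities could differ and still give these numbers, but your question concerns loading. You could conclude that trimming the tails does not detectably change it: both DNAs bind NMM tightly and saturate at about one molecule per strand in this buffer, so the removed nucleotides are not needed for that binding.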